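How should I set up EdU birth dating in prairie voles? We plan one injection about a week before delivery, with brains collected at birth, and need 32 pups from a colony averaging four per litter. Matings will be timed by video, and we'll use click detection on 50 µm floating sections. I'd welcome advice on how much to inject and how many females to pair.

Best answer: Most people would worry first about uncertain embryonic age, but filming the matings settles that.

I'd look at the week during which living tissue has to carry your label. Something tolerated briefly can do mounting harm over days, and an unharmed reference group won't reveal it. Neuroanatomists face this when a vector's toxic product seems to travel between neurons. Degenerating terminals may be leaking vector, which a harmless control never tests because its axons stay whole.

Your unharmed reference is the colony average. It suggests eight dams, but if the label costs embryos you'll come up short, and may decide that the voles are just breeding badly.

In rats, even one EdU injection above about 25 mg/kg can reduce litter size at birth, probably through damage over later rounds of division. At 10 to 25 mg/kg there is little effect on litters, and neurons still label clearly. For voles that is grounds for suspicion, and the safe dose needs checking.

Skip the familiar 50 mg/kg and pilot 25 mg/kg alongside vehicle controls. Count live births, entering lost litters as zero, and examine the staining. If it's faint, improve detection before raising the dose. If it's strong and litters are small, try 10 mg/kg before pairing more females. Then calculate your breeding numbers from the treated mean, with a margin for variation between litters.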